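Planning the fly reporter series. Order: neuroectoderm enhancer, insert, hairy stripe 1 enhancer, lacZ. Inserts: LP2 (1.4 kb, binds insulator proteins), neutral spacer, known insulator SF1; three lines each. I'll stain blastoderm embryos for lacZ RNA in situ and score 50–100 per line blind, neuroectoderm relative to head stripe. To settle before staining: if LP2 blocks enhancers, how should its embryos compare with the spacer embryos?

Let's draw the construct from left to right: neuroectoderm enhancer, insert, hairy stripe 1 enhancer, lacZ. An enhancer blocker acts only when it lies between an enhancer and the promoter. Here the neuroectoderm enhancer has to communicate across the insert, while the hairy enhancer does not, so we have a test signal and an internal reference in each embryo. The spacer tells us how much we lose simply by moving the distal enhancer further away.

We should ask whether LP2 could be a silencer, since that would also reduce staining. But the insert sits beside both enhancers, and it is closer to the promoter than the neuroectoderm enhancer is. General silencing should therefore weaken the head stripe too, and we would see that against the spacer embryos. To fool us, LP2 would need to repress only the distal enhancer or act only in neuroectoderm. That is possible, but it is a narrower explanation, and a less likely one for a fragment that binds insulator proteins. Moving LP2 upstream of the distal enhancer could test it later without changing our prediction now.

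So if LP2 blocks enhancers, we expect weak or absent lacZ in the ventrolateral neuroectoderm bands, with the head stripe about as strong as in spacer embryos. Spacer embryos should show both patterns clearly. Across the three lines, LP2 should shift the neuroectoderm-to-head-stripe scores downward, towards those for SF1, although a partial blocker may fall between the two. Loss of both patterns would instead suggest silencing or a poor insertion site.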